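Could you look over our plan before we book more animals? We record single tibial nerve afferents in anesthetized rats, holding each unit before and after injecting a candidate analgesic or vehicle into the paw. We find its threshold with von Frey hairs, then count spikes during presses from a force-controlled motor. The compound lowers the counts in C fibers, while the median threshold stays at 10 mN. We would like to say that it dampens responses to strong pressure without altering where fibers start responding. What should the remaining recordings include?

A von Frey threshold tells you only that a fiber starts firing somewhere between two hairs, and adjacent hairs often differ 1.5- to 2.5-fold. If the hair below 10 mN delivers 6 mN, a unit could move from 6.2 to 9.8 mN and score 10 both times. Pairing cannot recover that change, and hand application blurs it further. Your motor may simply be detecting an effect that your hairs miss.

The essential addition is to measure threshold on a continuous force ramp.

1. Center the feedback-controlled probe on the unit's most sensitive spot, and use that spot before and after injection.
2. Pilot a ramp from 0 to 100 mN over 10 seconds. Adjust the range, slow it if units fire almost at once, and then fix the rate and tip for all recordings.
3. Read the measured force at the first evoked spike. Record a unit that stays silent as having a threshold above the maximum.
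4. Measure firing separately with 10-second presses from 2 to 150 mN.
5. Calculate each unit's after-to-before threshold ratio. Compare compound with vehicle within each fiber class, with a confidence interval. Claim preservation only if that interval excludes a shift you would consider meaningful.
6. Check whether fewer units answer the weakest presses, as expected if threshold rose.
7. Replot firing against force minus the unit's threshold in that condition. Converging curves suggest that a threshold shift explains the lost spikes, while a shallower slope suggests reduced gain.

Keep hair and ramp values separate, because contact area and loading rate differ. Slow ramps may also be unsuitable for rapidly adapting units. The evidence that ramps are more sensitive is indirect, so use both methods on the same units to check. For now, report reduced firing, with an effect on threshold unresolved.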